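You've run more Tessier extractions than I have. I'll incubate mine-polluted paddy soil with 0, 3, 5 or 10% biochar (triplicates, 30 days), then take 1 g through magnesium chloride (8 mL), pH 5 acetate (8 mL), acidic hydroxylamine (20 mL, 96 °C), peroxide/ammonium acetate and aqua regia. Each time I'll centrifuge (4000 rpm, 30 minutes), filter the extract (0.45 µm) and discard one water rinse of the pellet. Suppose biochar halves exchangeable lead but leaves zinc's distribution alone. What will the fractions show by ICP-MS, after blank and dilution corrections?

I start with where the lead can go. Incubation without drainage removes none, so whatever leaves the exchangeable pool should appear in later fractions.

Could the discarded rinses and filters lose enough to distort that? If roughly 0.5 mL of an 8 mL extract stays in the pellet, rinsing discards about 6% of that fraction. Thirty minutes of centrifugation should leave only a small mass of fines to lose. These losses should be broadly similar across treatments, whereas mimicking a halving would require losing about half the exchangeable lead selectively from amended samples. Floating biochar could carry off some bound lead, so I would keep it with the pellet and compare the summed fractions with a separate aqua regia digest, but I don't expect the pattern to change.

I also consider dilution by the biochar itself. Clean biochar at 10% lowers concentrations per gram of mixture by about a tenth, far short of half. Expressing results per gram of original soil removes that effect.

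So I expect the magnesium chloride fraction to show about half the control's lead at the effective dose, with the balance in later fractions, probably mainly the acetate and hydroxylamine steps, although the split depends on the biochar. If exchangeable lead is a small share of the total, those gains may be hard to resolve. Zinc's five proportions should stay essentially unchanged, and each metal's sum should be about constant across treatments and close to its total.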